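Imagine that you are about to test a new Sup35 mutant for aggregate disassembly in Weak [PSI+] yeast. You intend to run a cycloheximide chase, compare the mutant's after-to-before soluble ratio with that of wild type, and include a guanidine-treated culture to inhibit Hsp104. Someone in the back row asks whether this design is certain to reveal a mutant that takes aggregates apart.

Most people would first look for soluble protein to rise. Your design is better, because soluble Sup35 falls in wild-type Weak cells, and a mutant may simply cancel the fall. G58D does that at 1:1 with wild type, expressed from tetO2 in 74-D694 diploids. Success with another mutant isn't guaranteed, and released protein can be recaptured. So measure your own wild-type baseline, and divide soluble after by soluble before in each culture. If the mutant's ratio is higher and guanidine pulls it down, report indirect evidence of enhanced disassembly, even without a rise.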